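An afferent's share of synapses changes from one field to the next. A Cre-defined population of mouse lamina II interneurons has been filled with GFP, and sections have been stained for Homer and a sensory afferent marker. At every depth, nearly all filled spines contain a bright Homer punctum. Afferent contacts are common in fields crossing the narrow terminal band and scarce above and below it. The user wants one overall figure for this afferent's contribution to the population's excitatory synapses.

**Assessment.** Homer gives an incomplete denominator when the target cells' own synapses stain weakly. This happens on dorsal horn GRPR neurons, whose spines often look empty amid well-stained neighbours, and the remedy there is Cre-dependent viral PSD95-tagRFP with the fill. Here the filled spines themselves consistently contain bright puncta, so keep using Homer. Variation with depth is expected when an afferent ends in a band.

**Procedure.**

1. Use the existing sections. Acquire stacks with a 63×/1.4 objective at 0.3–0.5 µm steps, with Airyscan if available, covering the entire dendritic field.
2. Outline the terminal band, then hide the afferent channel before selecting any puncta.
3. Identify Homer puncta lying inside GFP-filled spines and shafts. Step through adjacent planes to confirm that each belongs to the filled cell.
4. Where dendrites are tangled, overlay a 3 µm grid and select one punctum per square by a fixed rule, such as the one nearest a chosen corner. Gather at least 100 per region from several regions and sections in each mouse.
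5. Restore the afferent channel. Within the band, divide apposed puncta by sampled puncta.
6. Separately, count all the puncta on filled dendrites in strips spanning the full dendritic depth, and calculate the share lying inside the band.
7. Multiply the fraction from step 5 by the share from step 6. If contacts outside the band are not negligible, calculate the same product for that territory and add it.

**Reporting.** Give the overall estimate for each mouse, and label any unweighted value as band-specific. A band may be about 30 µm thick while dendrites span 100 µm or more, so the two can differ substantially. These are population fractions. Totals for individual cells require sparser labelling and reconstruction. Inspect the spines again whenever the protocol is applied to a new cell type.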